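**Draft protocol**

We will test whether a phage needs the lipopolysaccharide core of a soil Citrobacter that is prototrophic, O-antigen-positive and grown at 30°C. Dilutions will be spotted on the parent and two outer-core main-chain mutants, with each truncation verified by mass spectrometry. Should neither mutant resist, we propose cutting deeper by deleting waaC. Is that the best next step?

**Comments**

Incomplete knockouts would be the usual worry, but mass spectrometry covers that.

My concern is that the score is simply success or failure, which lets a substitute mechanism disguise a real loss. Nerves missing two ion channels, for example, still secrete a peptide when lidocaine is concentrated enough to trigger another pathway.

Your truncations also remove O-antigen, potentially baring a protein receptor and making a required core sugar look irrelevant. That is unproven in Citrobacter, but deleting waaC would carry the same ambiguity. Instead:

1. Delete a side-branch gene suited to this core, following the example of waaB in Salmonella Typhimurium.
2. Check by silver staining that O-antigen remains at parental levels.
3. Assay adsorption and plating on every strain, sensitive ones included, comparing truncations with ΔwaaL.
4. If the branch mutant resists, complement it before declaring the sugar necessary.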